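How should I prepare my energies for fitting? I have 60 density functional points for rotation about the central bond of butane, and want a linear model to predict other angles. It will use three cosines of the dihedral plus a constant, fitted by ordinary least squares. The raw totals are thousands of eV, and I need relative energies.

Choosing a zero can amount to imposing part of a model, leaving the other terms to absorb its error. NMR analysis of fats probably suffers this way when a fixed decay shape produces phantom crystals.

In body-ordered potentials such as the atomic cluster expansion, interactions vanish as atoms separate, so the zero asserts what free atoms cost. Mean-centring there can turn an unsampled barrier into a drop, probably by removing the binding well, and isolated-atom references are the remedy.

That requires the offset to reach the terms that give the curve its shape. Yours cannot. Your series has no separated-atom limit, and its unpenalised constant takes up any shift exactly, leaving all three cosine coefficients unchanged. Simply subtract the mean for convenience, fit as usual, and report energies relative to the anti conformer.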